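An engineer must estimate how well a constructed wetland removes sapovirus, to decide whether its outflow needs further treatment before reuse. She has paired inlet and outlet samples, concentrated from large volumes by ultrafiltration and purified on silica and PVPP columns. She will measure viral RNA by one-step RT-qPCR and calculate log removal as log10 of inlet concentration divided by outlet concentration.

What would most analysts try first? They would add BSA against leftover humics, but it may regain one cycle or none.

How could that distort removal? If outlet extracts lag about three cycles more than inlet extracts, the wetland earns a whole log of false credit.

What should she do? She should include T4 gene 32 protein at 25 ng/µL with 400 ng/µL BSA, which can regain five cycles or more, probably through better reverse transcription. Findings are few and differ between labs, so she should verify this by comparing sapovirus RNA spikes in both extracts against water.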